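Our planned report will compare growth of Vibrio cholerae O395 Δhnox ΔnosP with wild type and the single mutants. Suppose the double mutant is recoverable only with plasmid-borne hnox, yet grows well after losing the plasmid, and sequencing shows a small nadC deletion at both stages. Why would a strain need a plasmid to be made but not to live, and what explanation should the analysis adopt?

We will report the cause as unresolved. Direct counterselection returns the second locus to wild type, whereas the finished mutant thrives plasmid-free. That hnox itself makes the plasmid route work is unproven. Losing nadC does not explain the cured strain's survival, since restoring it leaves growth unchanged. That deletion may be accidental, or may have helped cells through counterselection.

The growth comparison does not depend on settling this. We will state the whole genotype, include nadC restoration and nadC-only deletion controls, and assay the cured strain without kanamycin or inducer.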